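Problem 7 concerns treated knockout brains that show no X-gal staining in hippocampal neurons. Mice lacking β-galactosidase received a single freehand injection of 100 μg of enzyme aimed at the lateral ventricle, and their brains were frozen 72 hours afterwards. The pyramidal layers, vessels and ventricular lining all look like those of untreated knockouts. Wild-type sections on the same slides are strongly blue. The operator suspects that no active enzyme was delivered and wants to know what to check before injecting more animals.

Failed delivery is the right working diagnosis. Blank neurons can mislead when brains are taken within about a day of a single dose, because activity is then still mainly around vessels and does not show in hippocampal neurons until about 48 hours. These brains were taken at 72 hours, and they have no vascular staining to suggest enzyme still on its way. Decay is also unlikely, since the fibroblast half-life of about nine days would leave roughly four fifths of internalized activity. Proceed with the ordinary checks.

1. Confirm that treated and wild-type brains were fixed and stored alike. If they were, the blue wild-type sections clear the staining procedure.
2. Check the records for animal identity, stock concentration, dilution and injected volume, and for any note of backflow.
3. Follow the needle track through serial sections to see whether it enters the ventricle. Stain those sections too, since a blue deposit confined to the track suggests a misplaced dose.
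4. Assay leftover injection solution against a trusted enzyme lot, using a fluorogenic substrate at acidic pH. Replace the stock if its activity is low.
5. Test the syringe for blockage, leaks and trapped air, and verify that it dispenses the intended volume.
6. Western blot spare treated brain beside untreated knockout brain and the injected protein. No specific band suggests that little enzyme entered. A band about 20 kDa below the precursor indicates lysosomal processing and should send you back to enzyme activity and tissue handling, although it cannot identify the cell type.
7. Correct the fault you find. If targeting was poor, verify it with dye or use a stereotaxic frame, inject slowly, and pause before withdrawing the needle.
8. Repeat in a small group with both controls, keeping the 72-hour collection and scoring neurons separately from vessels.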